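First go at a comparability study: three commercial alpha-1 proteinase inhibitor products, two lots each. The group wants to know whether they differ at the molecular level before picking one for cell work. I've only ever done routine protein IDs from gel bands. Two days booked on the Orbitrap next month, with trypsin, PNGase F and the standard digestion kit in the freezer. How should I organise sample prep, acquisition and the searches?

I'd use label-free peptide mapping, digesting each lot in triplicate.

- Denature 50 µg and alkylate with iodoacetamide, skipping the kit's reduction step. Products can differ in whether their only cysteine, Cys232, is free or disulfide-capped, which may affect cell responses, and reduction erases that difference.
- Digest with trypsin (1:20, four hours, pH 7.5) to limit artificial deamidation. Treat half with PNGase F, without reductant.
- Run the 36 samples randomised, using 40-minute gradients and data-dependent stepped HCD, with blanks and pooled controls.
- Search the human proteome for contaminants, then semi-tryptically for truncations, allowing variable carbamidomethylation, cysteinylation, oxidation and deamidation (which PNGase F also produces at glycosylation sites). Search untreated halves for glycopeptides in FragPipe and quantify in Skyline, including alkylated versus capped Cys232.

Also run each lot's undigested 10 kDa filtrate, since digestion obscures free peptides that could affect cells, check polymers by size exclusion, and assay free thiols after buffer exchange. Rehearse one digest beforehand, and trust only differences exceeding the variation between lots.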